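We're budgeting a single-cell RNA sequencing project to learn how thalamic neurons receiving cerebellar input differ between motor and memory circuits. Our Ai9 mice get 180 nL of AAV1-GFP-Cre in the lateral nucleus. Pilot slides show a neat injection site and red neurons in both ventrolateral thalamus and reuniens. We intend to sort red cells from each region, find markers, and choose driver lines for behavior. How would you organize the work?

Start by establishing that the reuniens cells receive cerebellar input. AAV1-Cre can infect parabrachial neurons despite a neat site, probably by running along the superior cerebellar peduncle, and those neurons project to reuniens. Sorting cannot separate the two sources because very little Cre gives full red fluorescence. You could end up choosing driver lines for a parabrachial circuit.

1. Return to the pilot brains. Track the peduncle forward and image all of the ipsilateral parabrachial nucleus, including the external lateral subdivision, along with adjacent cerebellar, vestibular, and cochlear nuclei.
2. Use one acquisition setting to compare nuclear GFP in parabrachial cells with the core and ventrolateral thalamus. Weak signal is expected from real cerebellar input. Signal resembling the core points toward direct infection, though the distinction is approximate.
3. Look for accompanying signs, especially dense ipsilateral central and basomedial amygdala fibers, and perhaps suprachiasmatic cells. Occasional cortical or striatal cells may instead reflect two-synapse spread, and area postrema labeling may be blood-borne.
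4. Check the map against conventional anatomy. Contralateral red nucleus, superior colliculus, zona incerta, and motor and intralaminar thalamus should dominate.
5. Place a retrograde tracer in reuniens and look for lateral nucleus neurons. Hold the reuniens sequencing budget until you have this independent support. The projection may exist, but your pilot leaves it unresolved.
6. For collection animals, reduce the volume and aim at the dorsal nucleus, accepting incomplete coverage. Evidence for the leak is thin and no volume is proven safe, so fix each donor's hindbrain and amygdala for inspection.
7. Keep donors separate until histology is read. Reject those with substantial parabrachial infection or robust labeling of its pathways. Record trace infection in the others and check whether reuniens yield rises with it.

Then compare expression, treating each mouse as a replicate. The ventrolateral arm can proceed meanwhile, because its cerebellar input is independently established.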